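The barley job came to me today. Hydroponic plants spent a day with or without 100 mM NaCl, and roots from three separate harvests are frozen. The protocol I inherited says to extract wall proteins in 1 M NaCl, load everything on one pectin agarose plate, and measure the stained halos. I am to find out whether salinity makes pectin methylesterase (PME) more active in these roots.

The extraction buffer holds ten times as much NaCl as the treatment, so even my controls would meet salt. Both extracts would then work in the same gel. If salt stimulates existing PME, as it appears to in Arabidopsis, I could get matching halos despite a real effect.

I will extract in 500 mM KCl instead. Most importantly, I will split each extract between gels with and without 100 mM added NaCl, loading 5 µg protein in equal buffer volumes beside boiled blanks. Comparing halos within an extract tests direct activation. Comparing treated and control roots on plain gels tests only extractable activity.

I also need evidence from the roots themselves. I will dot-blot hot-water extracts of their alcohol-insoluble residue with 2F4 and JIM5 to detect de-esterified pectin, including fresh plants given salt plus the PME inhibitor epigallocatechin gallate.

Bigger halos with salt, unchanged extractable activity, and a rise in wall signal that the inhibitor reduces would let me infer activation. Barley may behave differently, so I will run an NaCl dose series too.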